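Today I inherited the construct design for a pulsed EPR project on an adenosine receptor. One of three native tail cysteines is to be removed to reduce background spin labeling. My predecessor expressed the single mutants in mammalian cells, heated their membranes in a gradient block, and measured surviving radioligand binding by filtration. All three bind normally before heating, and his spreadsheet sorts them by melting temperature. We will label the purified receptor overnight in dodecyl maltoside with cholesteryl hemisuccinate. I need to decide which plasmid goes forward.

The usual approach is to purify only the top entry, but that assumes the order survives removal of the bilayer. A mutant lacking its palmitoylation site can melt normally in membranes and be very unstable in detergent. Another can melt several degrees early in membranes and purify almost as stable as wild type. Reading stability by radioligand binding does nothing to prevent this, because the difference lies in the receptor's surroundings. Even taking the top two could discard my best construct.

1. I will purify wild type and all three mutants at small scale into the exact detergent mixture planned for EPR, with matched ligand and cholesteryl hemisuccinate. Including the bottom entry matters most.

2. I will heat the samples near 40–42 °C, adjust until wild type decays measurably, and move timed aliquots onto ice. Using a binding assay suited to soluble receptor, I will calculate A(t)/A(0), where A is total minus nonspecific binding. A ramp of 1 °C per minute will give a second comparison. These results overrule the spreadsheet.

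3. I will locate palmitate by tandem mass spectrometry of wild type and mutants, since neither position nor a low membrane melting temperature identifies it. The facility must digest with trypsin or chymotrypsin without reduction and alkylation, because reductants can cleave the thioester, and search for an added 238.23 Da on cysteine. Acylation is labile and often partial, so finding nothing would leave the question open.

4. I will keep the acylated cysteine and remove another. I will also preserve N-terminal glycosylation wherever it is present. Comparing PNGase F-treated and mock-treated samples of wild type and the acylation mutant will show what glycans contribute.

5. I will put the winner through a mock overnight labeling and measure the binding that remains.

The evidence for reversal comes from one receptor in a different detergent, so ours may keep its order. Four small purifications will tell me.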